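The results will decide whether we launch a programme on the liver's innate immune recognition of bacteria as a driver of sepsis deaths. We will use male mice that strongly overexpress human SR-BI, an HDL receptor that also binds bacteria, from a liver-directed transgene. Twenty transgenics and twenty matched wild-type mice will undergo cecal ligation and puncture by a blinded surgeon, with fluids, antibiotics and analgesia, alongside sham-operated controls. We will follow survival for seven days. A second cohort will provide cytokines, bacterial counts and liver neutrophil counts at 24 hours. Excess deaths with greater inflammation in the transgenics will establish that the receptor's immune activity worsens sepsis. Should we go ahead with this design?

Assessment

Variation in ligation and puncture can swamp a survival comparison, but your blinded surgeon, matched animals and uniform care should keep it from favouring either genotype. Twenty per group will detect only a large difference, roughly forty percentage points, which limits a negative result without undermining a clear positive one.

The harder issue begins before surgery. SR-BI takes cholesterol from HDL into the liver, and strong hepatic overexpression drastically lowers circulating HDL. Mice carry most of their plasma cholesterol in those particles, so your transgenics will probably enter sepsis with very little. HDL binds and neutralises endotoxin and lipoteichoic acid. With less of it, more of what leaks from the cecum could remain free to activate macrophages throughout the body, raising cytokines and mortality without any bacterial recognition by the liver receptor.

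Cholesterol diverted to the liver is also unavailable to the adrenals, which in mice rely heavily on HDL to sustain corticosterone production under stress. A blunted surge would remove a brake on inflammation and weaken blood pressure support, again producing more inflammation and more deaths. Restricting the transgene to the liver does not prevent this, because the two organs share a circulation.

Your controls would not separate these explanations. Sham animals face no comparable bacterial challenge, so they could look well despite both deficits. Cytokines and liver neutrophils could rise by any of these routes, and similar bacterial counts would not reveal how much endotoxin remained active.

I would not go ahead with this as the deciding experiment. I am confident that HDL will fall, and there is a serious risk that this alone produces your predicted result. Add a comparison group with similarly low HDL but no extra receptor, such as ApoA-I-deficient mice on the same background, and measure HDL and corticosterone across groups before and during sepsis. Harm in the transgenics beyond that seen with comparable HDL and corticosterone would give you much firmer grounds for launching the programme.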